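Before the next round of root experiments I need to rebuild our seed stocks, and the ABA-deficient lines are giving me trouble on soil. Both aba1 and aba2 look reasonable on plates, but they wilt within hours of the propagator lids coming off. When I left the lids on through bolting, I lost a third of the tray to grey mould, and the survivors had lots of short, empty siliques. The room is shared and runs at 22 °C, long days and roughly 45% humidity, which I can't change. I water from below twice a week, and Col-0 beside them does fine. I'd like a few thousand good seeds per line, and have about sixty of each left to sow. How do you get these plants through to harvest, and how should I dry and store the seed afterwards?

I would spray them with ABA and grow them under a tall, ventilated cover. These mutants cannot close their stomata properly, so they wilt at 45% humidity, while closed lids encourage mould and hinder pollen release, which probably explains the empty siliques.

Start twenty seeds per line on plates, keeping the rest in reserve. At ten to fourteen days, move the best twelve to individual pots of compost with a quarter perlite. Keep them covered for a week, then open the vents gradually, aiming for 65 to 75% humidity without condensation. Check daily and water from below to keep the compost moist, without leaving pots standing in water.

From transplanting, spray the rosettes with 10 µM ABA in 0.01% Tween 20 two or three times a week, going up to 50 µM if they still flag. Dilute it fresh from a 10 mM ethanol stock kept dark at −20 °C, and spray early so the leaves dry. If you can't use ABA, the cover alone usually works, with smaller yields.

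At bolting, switch to open-topped clear sleeves, which shelter the leaves while letting the flowers stay dry. Remove dead leaves promptly. If the first siliques stay short, increase ventilation and tap the flowers or pollinate by hand. A dozen plants should comfortably supply a few thousand seeds.

Stop spraying as the siliques yellow, and collect browning stems into paper bags promptly, because these seeds have little dormancy and can sprout if damp. Dry for two weeks in room air, sieve, then give them a week over silica gel. Store in sealed tubes with desiccant at 4 °C, with a backup at −20 °C, and let tubes warm before opening. Check germination on about fifty seeds per line, and if you will compare their roots with Col-0, bulk that alongside with the same sprays.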